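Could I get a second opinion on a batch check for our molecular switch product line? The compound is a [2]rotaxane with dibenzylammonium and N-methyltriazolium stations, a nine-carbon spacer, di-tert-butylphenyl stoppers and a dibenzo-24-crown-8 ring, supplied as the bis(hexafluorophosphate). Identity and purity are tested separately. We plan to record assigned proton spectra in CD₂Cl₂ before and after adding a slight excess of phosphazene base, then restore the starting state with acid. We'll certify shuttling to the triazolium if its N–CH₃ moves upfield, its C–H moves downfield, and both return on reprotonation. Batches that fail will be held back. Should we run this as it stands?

The ring should start on the dibenzylammonium, which binds dibenzo-24-crown-8 much more strongly than the triazolium does. Once base removes that proton, the ring could slip off, linger on the spacer or settle on the triazolium. Di-tert-butylphenyl stoppers are too bulky for this crown to pass, and neither a neutral amine nor a nine-carbon chain offers much binding. A tightly paired anion could compete for the triazolium, but hexafluorophosphate coordinates weakly, and dichloromethane favours the crown's hydrogen bonding. I'd expect the ring to arrive well before you acquire the spectrum.

The base could also go astray by removing the triazolium C–H, which would erase one of your reporters. However, the ammonium is much more acidic and consumes nearly all of a slight excess, and CD₂Cl₂ is a poor deuterium donor for exchange. Reaction of the free amine with the solvent should be negligible over a routine measurement. The protonated phosphazene is bulky and cannot thread a ring that is already occupied, so it should compete poorly.

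Could the signals then move as specified without shuttling? The amine is too remote for its deprotonation to shift them much through bonds. Changed ion pairing could nudge them, but is unlikely to mimic the opposing pattern, in which the C–H is deshielded by hydrogen bonding to crown oxygens while the methyl is shielded by the crown's aromatic rings. Requiring both to return with acid also excludes irreversible decomposition, and free thread is covered by your separate purity testing.

I'm confident that these criteria suit this compound, and I see no likely route to rejecting good batches or passing ones that don't switch. Yes, run it as it stands.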